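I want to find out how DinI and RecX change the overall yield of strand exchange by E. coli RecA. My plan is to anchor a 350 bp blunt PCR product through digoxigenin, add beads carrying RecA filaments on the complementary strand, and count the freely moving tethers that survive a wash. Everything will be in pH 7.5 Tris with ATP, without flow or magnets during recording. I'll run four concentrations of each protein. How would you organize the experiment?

Change the target before starting the titrations. Short blunt duplexes give about a third as many stable tethers as tailed ones at pH 6.5, and experience at the bench points to almost none at your pH. With so low a baseline, you would have little chance of seeing inhibition.

Keep the 350-nucleotide anchored strand, but anneal it to a 274-nucleotide outgoing strand centered on it. That leaves a 38-nucleotide single-stranded tail at each end. The invading strand should be complementary to the whole anchor, including the tails. Gel-purify the annealed target.

With RecA alone, expect roughly 10–20% of encounters to become stable tethers. For each condition, record for 15 minutes, wash without RecA or nucleotide, and divide the surviving tethers by all encounters longer than 200 ms. Include a RecA-free chamber, where about 1–3% is normal. Count a tether as a product only if its Brownian motion matches a full-duplex standard. Then plot products per encounter against DinI or RecX concentration, using one batch of tailed target throughout.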